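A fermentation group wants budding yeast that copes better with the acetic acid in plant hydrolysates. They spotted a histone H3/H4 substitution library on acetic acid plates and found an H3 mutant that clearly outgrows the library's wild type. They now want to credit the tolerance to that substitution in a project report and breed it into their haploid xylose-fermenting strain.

**1. Most people would sequence the allele, check the markers and repeat the plates. Why is that insufficient?**

All three checks can pass when tolerance comes from a secondary mutation or a ploidy change. Even a striking library phenotype may vanish in a new host, or the remade mutant may grow badly without any stress. Successful mating offers no reassurance, because a diploidized stock still mates. It then yields a triploid with many dead spores.

**2. What should the group do, in order?**

First, measure DNA content by flow cytometry alongside known haploids and diploids. Alternatively, dissect a pilot cross to wild type beside a control cross. Heavy spore death regardless of genotype suggests a ploidy problem.

Second, for an optional early look, put the mutant plasmid into a haploid lacking both H3-H4 loci and remove the covering wild-type plasmid. A negative result is inconclusive because extra plasmid copies can alter growth.

Third, and most important, integrate the allele. Use a haploid with one H3-H4 locus intact and the other replaced by a marker different from the cassette's. Transform in the cassette, select its marker, and screen for loss of the old one. Confirm by flanking PCR and sequencing, then cross in the second locus deletion.

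Fourth, take a wild-type cassette through the same procedure. Verify ploidy and promptly freeze several independent isolates of each.

Fifth, spot them all with and without acetic acid, and score tolerance among the progeny of a cross.

**3. What may the report say?**

It may credit the substitution if tolerance recurs in the new isolates and segregates with the allele. Breeding should then start from those isolates. Until then, it should say only that the library strain is tolerant. A mismatch would not prove the screen wrong or identify ploidy as the cause, since dosage, acquired mutations and strain background could each explain it.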